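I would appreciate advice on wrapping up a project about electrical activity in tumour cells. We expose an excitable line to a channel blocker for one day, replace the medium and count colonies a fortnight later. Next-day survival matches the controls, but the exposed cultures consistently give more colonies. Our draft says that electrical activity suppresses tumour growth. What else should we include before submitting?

Counts like these can arise when cells compensate for being silenced and then turn hyperactive once the drug is gone. Your medium change may have stimulated them, so the draft could have the direction reversed.

The essential addition is an arm with blocker present for the entire fortnight, replenished at each feed. For tetrodotoxin-sensitive cells, use 1 µM tetrodotoxin. Run it beside vehicle and your present protocol, and repeat all three in non-excitable cells. Keep colonies as the endpoint, because next-day survival can miss the effect.

Follow phospho-CREB, a marker of activity, from baseline through treatment to several times after removal. Use patch clamp or calcium imaging to verify silencing and look for overshoot. This matters because the rebound explanation rests on indirect evidence from small-cell lung cancer, and no reliable recovery interval is known.

If maintained block lowers colony numbers and spares the non-excitable cells, write that firing promotes growth, and present your original result as possible stimulation. Any animal follow-up also needs inhibition that continues after injection.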